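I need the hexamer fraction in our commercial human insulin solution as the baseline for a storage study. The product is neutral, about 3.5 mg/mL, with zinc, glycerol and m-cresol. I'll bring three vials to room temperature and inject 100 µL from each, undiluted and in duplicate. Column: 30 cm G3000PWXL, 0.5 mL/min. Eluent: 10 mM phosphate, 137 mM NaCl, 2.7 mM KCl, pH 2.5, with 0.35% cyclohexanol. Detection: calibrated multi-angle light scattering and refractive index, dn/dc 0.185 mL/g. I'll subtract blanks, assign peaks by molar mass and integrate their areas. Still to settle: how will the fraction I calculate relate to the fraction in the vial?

I'll start with what holds the hexamer together. In the vial, two zinc ions are coordinated by six HisB10 side chains, and bound m-cresol stabilises the assembly. At neutral pH and about 0.6 mM insulin, I expect most of the protein to be hexameric.

Could the eluent's salts change that? Phosphate can compete for zinc, and ionic strength affects association and adsorption. But these are ordinary saline concentrations, which help screen interactions with the column, so I wouldn't expect the salts alone to dominate.

The pH is much more serious. At 2.5, the histidines are protonated and release zinc, while the insulin molecules become positively charged and repel each other. The 100 µL injection cannot keep its own pH once it enters the column, which also dilutes the protein and separates it from zinc and m-cresol. Hexamers would have to survive roughly 15 to 20 minutes to reach the detectors, and in acid they should dissociate much faster. Light scattering will correctly report what arrives, probably monomer at 5.8 kDa or a rapidly exchanging mixture with dimer at 11.6 kDa.

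So I expect a calculated hexamer fraction near zero, even from a mostly hexameric vial, and no correction factor will recover the original value. Fresh and stored samples could look alike despite a real difference in hexamer content. I'd keep this method only for species that survive acid, such as covalent dimers and polymers. For the baseline, I'd measure the undiluted formulation by sedimentation velocity or small-angle X-ray scattering against matched vehicle. If it has to be chromatography, I'd use a neutral, formulation-matched eluent containing m-cresol and a suitable level of zinc, check how the result depends on load, and validate it against one of those direct measurements.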